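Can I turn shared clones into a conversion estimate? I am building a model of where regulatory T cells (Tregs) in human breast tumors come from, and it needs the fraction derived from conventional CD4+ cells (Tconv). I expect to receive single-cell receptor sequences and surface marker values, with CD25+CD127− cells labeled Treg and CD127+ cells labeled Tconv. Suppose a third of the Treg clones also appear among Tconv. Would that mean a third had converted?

Best answer: The usual approach treats CD127+ as conventional, but that includes CD25+CD127+ cells, which in breast tumors can resemble activated Tregs and share their clones. Your third could be partly due to that labeling. Separate those cells and compare their FOXP3, CCR8 and CTLA4 with each tumor's Tregs and CD25− cells. Recalculate sharing against CD25− cells alone, then with the double-positives added back. A clear difference shows gate dependence. Neither resemblance nor sharing establishes who came from whom, so report three populations and don't enter that fraction as a conversion estimate.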